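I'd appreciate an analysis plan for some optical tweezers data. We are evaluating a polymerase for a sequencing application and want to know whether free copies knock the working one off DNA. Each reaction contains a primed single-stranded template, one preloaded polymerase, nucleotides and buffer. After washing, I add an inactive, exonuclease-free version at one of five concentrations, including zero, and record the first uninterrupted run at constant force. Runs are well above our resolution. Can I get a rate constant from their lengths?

A run ends either when the enzyme stops spontaneously or when something displaces it, and those rates add. Mean length is therefore L ≈ v/(k₀ + k_ex·c), where v is speed, k₀ is the spontaneous stopping rate, c is competitor concentration and k_ex is the constant you want.

At a replication fork, extra polymerase may bind and stabilize the helicase, making k₀ depend on c. Your enzyme copies single-stranded DNA with no helicase or other protein partner, so that cause is absent and the ordinary competition analysis applies.

Fit the run lengths at each concentration to an exponential, omitting bins below your resolution. Measure speed from those same runs. Then plot v/L against c and fit a straight line, weighting each point by its uncertainty. The intercept is k₀ and the slope is k_ex. Resample whole molecules to obtain confidence intervals.

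You can read a positive slope as displacement, since binding after the resident has left cannot shorten its first run. If the slope is indistinguishable from zero, report an upper bound for your concentration range.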